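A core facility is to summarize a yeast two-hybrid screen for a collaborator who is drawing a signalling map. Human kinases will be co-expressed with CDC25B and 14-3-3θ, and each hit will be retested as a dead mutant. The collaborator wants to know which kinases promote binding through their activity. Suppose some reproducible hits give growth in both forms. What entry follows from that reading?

Begin with what produces growth, which is proximity of bait and prey. Catalysis can cause that, and so might a kinase physically linking the two. Mutation disables the first route, but if the second suffices, growth persists whether or not the wild type phosphorylates anything. Both possibilities predict the same plate, so the entry must be "undetermined".

To separate them, vary activity where it matters and measure its effects. Express CDC25B in mammalian cells with active kinase, equally abundant dead kinase or no added kinase. For immunoprecipitated CDC25B, calculate phosphoprotein stain divided by total protein stain. Separately, quantify CDC25B pulled from each lysate by immobilized recombinant 14-3-3θ. Increases specific to the active form indicate an effect of activity.

Is this certain to work? The reason for keeping the hits is solid: dead PAK5 supports yeast growth with estrogen receptor α and 14-3-3β, yet only active PAK5 raises both measures when overexpressed in HEK293 cells. Whether any CDC25B hit follows suit is open, and the comparison is a serviceable way to find candidates, without proving direct phosphorylation. Send the collaborator these hits as unresolved connections, and propose the comparison.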